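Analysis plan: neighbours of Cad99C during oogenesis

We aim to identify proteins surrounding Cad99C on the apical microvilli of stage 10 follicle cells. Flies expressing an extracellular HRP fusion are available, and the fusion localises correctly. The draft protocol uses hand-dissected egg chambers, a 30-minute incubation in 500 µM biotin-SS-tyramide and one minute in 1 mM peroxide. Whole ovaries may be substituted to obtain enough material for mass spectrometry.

Proteomics will begin only after imaging shows that biotin coincides with Cad99C. The draft conditions can label the basement membrane, on the opposite side of the cell, far more strongly than the microvilli. Enzyme and substrate omissions will be included, but cannot detect this error because remote labelling requires both components.

We will test 500, 50, 40, 20 and 10 µM substrate with all other conditions fixed. Bait and biotin profiles will span the epithelium and its matrix. For each cell, we will record the distance between peaks and calculate R = (apical biotin − background) / (matrix biotin − background).

The selected condition must combine coincident peaks, high R and reproducible detection. Should none qualify, we will test quenching at 15 seconds.

Whole ovaries will receive their own titration, including 40–80 µM, because they may need several times more substrate than separated chambers. Any bait in another compartment will also be calibrated separately. These ranges are provisional, and improved images do not guarantee a more specific protein list, so we will check candidate locations by staining.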